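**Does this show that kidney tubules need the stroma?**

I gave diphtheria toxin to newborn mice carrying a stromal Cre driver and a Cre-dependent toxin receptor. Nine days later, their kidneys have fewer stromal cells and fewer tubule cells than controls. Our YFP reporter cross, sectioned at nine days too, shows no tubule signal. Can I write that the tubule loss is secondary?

**Best answer:** That claim could mistake directly killed cells for casualties of stromal loss. YFP can fade even though recombination is permanent, so tubules that are dark now may have had enough receptor at birth to die. Section reporter kidneys at the injection age, and regard even dim tubule labeling as possible targeting. Then stain treated kidneys for cell death on each day through day nine. A wave can arrive five or six days late and disappear before your harvest, though that timing comes from limited brain work and may differ in kidney.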